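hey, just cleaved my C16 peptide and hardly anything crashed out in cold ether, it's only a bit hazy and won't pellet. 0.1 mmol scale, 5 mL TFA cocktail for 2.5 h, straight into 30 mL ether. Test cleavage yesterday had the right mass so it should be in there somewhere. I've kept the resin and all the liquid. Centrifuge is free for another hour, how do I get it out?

It's most likely still dissolved. C16 peptides can be quite soluble in ether containing TFA, and yours is about 14% TFA, so strip off the liquid and precipitate again from a small volume.

Since the centrifuge is free, first try a quick test. Mix 1 mL of the hazy liquid with 1 mL of cold hexane or pentane and chill it. If solid appears, do the same to the rest, leave it on dry ice for 10 to 15 minutes, and spin at 3,000 to 4,000 g for 5 to 10 minutes. Use tightly capped polypropylene tubes and a centrifuge approved for flammables.

If it stays hazy or separates into layers, go straight to concentrating. Blow it all down with nitrogen in the hood, or rotavap at 30 °C or below, to about 0.5 to 1 mL. Drip that into 30 to 40 mL of cold 1:1 ether/hexane, chill for 15 minutes and spin. Wash the pellet twice with the same mix. If time runs out, it can sit overnight in a spark-free freezer, which often helps it settle.

Meanwhile, rinse the resin twice with 2 mL of neat TFA, since these peptides can gel and cling to the beads. Concentrate and precipitate the rinses the same way. Incomplete cleavage is less likely after 2.5 hours, but if recovery is poor, give the resin another hour or two in fresh cocktail.

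If you only get an oil, skip precipitation. Evaporate it, dissolve in 1:1 acetonitrile/water, lyophilize, and let prep HPLC remove the scavengers. If the sequence is acidic and won't dissolve, a little dilute ammonia usually helps.

Keep every supernatant until you've found the product. Drying a drop of each and running LCMS will tell you where it went. Expect roughly 100 mg at most per 1,000 Da of molecular weight, and next time blow the TFA down to about 1 mL before adding ether.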